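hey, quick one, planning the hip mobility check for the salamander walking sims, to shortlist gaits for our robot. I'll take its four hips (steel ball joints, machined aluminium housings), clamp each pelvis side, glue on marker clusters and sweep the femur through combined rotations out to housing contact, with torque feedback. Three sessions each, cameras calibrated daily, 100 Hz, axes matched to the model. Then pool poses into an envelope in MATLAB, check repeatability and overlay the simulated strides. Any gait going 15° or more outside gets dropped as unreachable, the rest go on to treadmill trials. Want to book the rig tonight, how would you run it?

The main question is whether a hip swept on the bench has the same limits as the hip that will do the walking. In a real salamander, cartilage, ligaments and muscle make bone contact a poor guide to usable motion. Here, though, the gaits are meant for the robot, and the joints being measured are its own. Steel meeting aluminium is the actual stop in both settings, so missing soft tissue is no objection.

Loading does differ between bench and treadmill. Pushing hard against a stop could flex the clamp or mark the housing, inflating the apparent range. However, torque feedback allows contact to be detected at low force, and repeated sessions should expose slipping markers or wear. Deflection in parts this stiff is probably around a degree or less, as a rough estimate, which is small beside the 15° margin.

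The comparison with the simulation could mislead if the coordinate frames differed, or if separate limits on each axis were assumed to hold in combination. Matching the axes to the model and sweeping combined rotations address both concerns. Sparse sampling could shrink the envelope and exclude a good gait, but continuous sweeps to contact at 100 Hz are unlikely to miss a region 15° deep.

Pooling could hide one slightly tighter hip, and an isolated joint says nothing about cable snags, motor limits or a leg hitting the body. These omissions make the envelope generous, so they would let some unworkable gaits through to the treadmill, where they can be caught. They would not make a gait that drives well past a metal stop reachable.

Book the rig and run it as planned. The risk of wrongly discarding a reachable gait looks low, and confidence is fairly high that this is a sound way to build the shortlist.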